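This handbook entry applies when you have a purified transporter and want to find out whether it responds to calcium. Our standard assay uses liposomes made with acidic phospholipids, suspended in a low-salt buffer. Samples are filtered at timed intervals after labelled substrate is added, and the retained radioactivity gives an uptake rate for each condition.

1. Include magnesium during reconstitution, gel filtration and washing. Chelator alone can abolish uptake, apparently by destabilising acidic membranes, so restoring calcium imitates activation.
2. Set free Mg²⁺ to about 1.5 mM both with and without calcium, allowing for EGTA binding. The lipids then always have counter-ions.
3. Test a construct without the calcium sensor in both conditions, because any response it shares cannot come from that domain. Evidence rests on one carrier, so never skip this check.
4. Reconsider the design if magnesium forms part of the substrate, because it is then not inert.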